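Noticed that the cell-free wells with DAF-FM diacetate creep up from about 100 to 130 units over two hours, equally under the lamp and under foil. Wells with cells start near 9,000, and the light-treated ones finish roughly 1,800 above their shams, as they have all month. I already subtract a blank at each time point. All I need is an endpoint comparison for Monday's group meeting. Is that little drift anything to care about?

No, it's nothing to worry about. The drift is 30 units against a difference of 1,800, or under 2% of your effect. It is the same under lamp and foil, and your blank subtraction already removes it. Slow spontaneous hydrolysis and oxidation of the dye commonly cause this sort of creep.

For Monday, plot the blank-subtracted endpoints for light and sham, with each independent experiment shown as a pair of points, and give the mean difference with its confidence interval. Label the axis as DAF-FM fluorescence. If anyone asks, the cell-free blanks rose by about 30 units regardless of light and were subtracted.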